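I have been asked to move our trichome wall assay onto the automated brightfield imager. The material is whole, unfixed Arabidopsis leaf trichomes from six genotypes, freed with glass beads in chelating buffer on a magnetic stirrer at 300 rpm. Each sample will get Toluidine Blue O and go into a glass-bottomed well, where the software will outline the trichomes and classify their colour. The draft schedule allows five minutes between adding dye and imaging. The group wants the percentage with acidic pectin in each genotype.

Before I think about colour thresholds, I need to change those five minutes. That is enough for sections or vortexed trichomes, but most gently stirred ones are still clear or faint by then and take about an hour to turn pink-purple. Probably they are less injured and admit dye slowly, although that explanation is unproven. The imager would faithfully record pale cells, and I could miss most of the pectin-positive ones.

Nor can I let the software discard transparent objects or measure only broken ends, since I might then be comparing damage. Here is what I will do.

1. I will release every genotype with the same stirring speed and duration, then rinse the trichomes.
2. I will mix 20 µL of suspension with 20 µL of aqueous 0.02% (w/v) dye in a closed tube, giving 0.01%.
3. I will allow 60 minutes in the dark at room temperature, staggering the tubes so that each sample reaches the camera after the same time in dye.
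4. An hour rests on qualitative evidence and is not an established minimum. Before the full run, I will therefore image the reference and a few contrasting genotypes at 5, 30, 60 and 120 minutes, and adopt one time at which the stained fraction has levelled off in all of them. Vortexed trichomes will show whether the dye works.
5. I will image in aqueous liquid and classify whole trichomes as pink-purple, blue-green, mixed or faint/unstained. Even and speckled pink-purple both indicate acidic pectin. Adhering clumps are probably leaf debris, so I will mask them.
6. I will divide each count by all trichomes examined, checking by eye that the software finds the transparent ones.

If many stay pale, I will stain longer before interpreting any difference or suspecting the chelator. Ruthenium Red, which is not visibly affected by the release method, will be my independent pectin check.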